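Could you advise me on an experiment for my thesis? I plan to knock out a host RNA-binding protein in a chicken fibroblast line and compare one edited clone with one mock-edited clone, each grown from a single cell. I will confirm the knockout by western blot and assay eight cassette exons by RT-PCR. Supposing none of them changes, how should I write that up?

Your reference will descend from a single cell, so its protein level may not represent the line. Induced Cas9-only clones of the B-cell line BCBL-1 fall well below parental levels of viral ORF57 while appearing functional. That need not carry over to a chicken protein, but it is cheap to check.

Grow parental cells beside both clones and blot against serial dilutions of parental lysate. In all three, measure your exons and several established targets as 100 × inclusion/(inclusion + exclusion).

If the control is low and only parental cells differ from the knockout, try graded rescue, and move to a control near the parental level if inclusion follows dose. If the control is normal or all three splice alike, try acute depletion in parental cells to look for compensation, which a blot cannot show.

You could safely write, “Inclusion of these exons was similar in the two clones.” Writing “The protein does not regulate these exons” would exceed that evidence. Keep to the first sentence unless your control matches parental expression, established targets respond and depletion also changes nothing.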